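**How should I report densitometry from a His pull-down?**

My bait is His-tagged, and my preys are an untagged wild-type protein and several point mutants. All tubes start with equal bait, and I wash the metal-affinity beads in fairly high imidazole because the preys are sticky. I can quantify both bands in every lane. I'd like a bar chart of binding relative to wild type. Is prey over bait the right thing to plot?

Bait recovery can itself depend on binding, because under stringent imidazole washes a complex may be retained better than free bait. When that happens, good binders raise both your numerator and your denominator, and the bars get squeezed together. Each mutant's relative score is inflated by the factor (bait recovered with wild type) / (bait recovered with that mutant).

Build the chart this way instead. Keep bait input, bead amount, washes and loading uniform, ideally over several prey doses. Read pmol from same-gel standards for each protein. From each prey value, subtract its no-bait control at that dose. Plot the corrected mutant value over the corrected wild-type value, dose for dose.

Underneath, plot the bait you recovered, including a no-prey control. If independent repeats show only random variation around that control, you can divide by bait and may get tighter error bars. If bait tracks the prey, the ratio only tells you the composition of what stayed behind.

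Neither the mechanism nor the prevalence of this effect is established, which is why your own control matters. Check important mutants using a different immobilization method.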